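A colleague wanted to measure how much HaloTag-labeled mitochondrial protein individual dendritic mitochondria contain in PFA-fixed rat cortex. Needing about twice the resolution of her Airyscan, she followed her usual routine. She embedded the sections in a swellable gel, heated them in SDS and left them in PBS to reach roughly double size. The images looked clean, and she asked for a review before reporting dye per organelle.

Reported as they stand, these amounts could be too low. The dye stays in the gel only if its protein does, and hot SDS can extract poorly anchored protein while leaving handsome images. The size of any such loss is unknown.

For twofold expansion, she should try a fresh section with no softening:

1. Treat it with 0.033 mg/ml acryloyl-X in PBS for an hour.
2. Shake it for half an hour on ice in PBS plus 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml each.
3. Gel it at 37°C for an hour and trim it.
4. Wash it in pure water three times, for an hour each.

PBS is no longer needed, since intact brain in this formulation swells only about twofold.

The recipe comes from mouse brain, and outcomes in water are inconsistent across laboratories. Before converting the rat series, she should inspect that section for tears and compare landmark spacing and total background-subtracted fluorescence with its unexpanded images. Tougher or more heavily fixed tissue may still need softening.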